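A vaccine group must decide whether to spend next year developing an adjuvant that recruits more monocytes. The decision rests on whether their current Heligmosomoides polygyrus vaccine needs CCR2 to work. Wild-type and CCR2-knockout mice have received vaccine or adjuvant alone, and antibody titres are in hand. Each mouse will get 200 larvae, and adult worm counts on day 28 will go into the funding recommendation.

The usual calculation, protection = 1 − (vaccinated mean / control mean) within each genotype, needs knockout controls that may not survive. Every adult counted first broke out of the gut wall around days 7–9, when unvaccinated knockouts can die with intestinal bleeding. Vaccinated knockouts can survive and clear infection, so only the denominator disappears.

Therefore base the recommendation on vaccinated knockout minus vaccinated wild-type burden, with a confidence interval, while wild-type controls confirm infection. Record survival, marking lost groups unavailable. Mortality evidence is limited, so pilot first and, if deaths occur, sample on days 5–6.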